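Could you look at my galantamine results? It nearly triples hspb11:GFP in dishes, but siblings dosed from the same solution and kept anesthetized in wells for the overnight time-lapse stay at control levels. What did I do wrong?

The anesthetic is almost certainly the cause. Galantamine makes acetylcholine persist at the synapse, and hspb11 responds to the resulting muscle overactivity. Tricaine, assuming that's what you used, silences the motor nerves, leaving little acetylcholine to accumulate. Your dish result is probably real.

To check, split one clutch between dishes and wells, each with vehicle or galantamine, with and without anesthetic. Use about 12 embryos per group, keep them in the incubator, and image once the next morning with identical settings. These are the possibilities, likeliest first:

1. If induction fails wherever there is anesthetic, let the embryos stay awake during exposure. Build your time course from separate groups imaged every two to three hours, anesthetizing each in about 160 mg/L buffered tricaine just beforehand. GFP is stable enough that a few minutes won't matter.

2. If it fails in wells even without anesthetic, look at dosing. Mounting agarose or carried-over medium can dilute a small volume substantially, so include drug in both and match the volume per embryo to your dishes.

3. If all the galantamine groups respond, suspect the microscope. A cool stage slows expression, so check that a well actually holds 28.5 °C. Test for bleaching by leaving a few wells unimaged until the end, and reduce illumination if those are brighter.

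If you need to follow individuals, try awake embryos in narrow agarose troughs, using low magnification and short exposures every 20 to 30 minutes. Take several frames each time and keep the sharpest. Switching to bungarotoxin or curare won't help, since both block the receptor that the response depends on.

For high-resolution movies, you could expose embryos awake for several hours, then anesthetize and film as the GFP matures, though that mostly reports earlier activity. Should the timing of induction be your real question, use qPCR on awake embryos, because fluorescence can lag transcription by hours.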